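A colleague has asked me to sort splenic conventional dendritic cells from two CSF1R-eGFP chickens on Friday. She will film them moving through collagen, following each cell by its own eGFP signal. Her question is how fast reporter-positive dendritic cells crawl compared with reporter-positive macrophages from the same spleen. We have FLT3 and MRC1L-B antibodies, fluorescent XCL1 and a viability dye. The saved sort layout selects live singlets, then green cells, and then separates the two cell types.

Reporter fluorescence marks only about four fifths of splenic cDCs in these birds, although the rest have equal surface CSF1R. That matters whenever someone wants a total count or a sample representing all cDCs, because an initial green gate discards part of the target.

Here, though, she is asking about reporter-positive cells and tracking them by that fluorescence. A cell without eGFP lies outside her question, so the saved layout is right and I will use it.

I will keep leukocytes, singlets and viable cells, then take the eGFP-positive population. That gate should cover the whole positive range, since cDCs are dimmer than macrophages. Within it, I will collect FLT3-high cells that bind XCL1 into one tube, and FLT3-negative MRC1L-B-positive macrophages into another. A fluorescence-minus-one control will set the XCL1 boundary as usual, and I will rerun a little of each collection to check purity.

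The tubes will be labelled "eGFP-positive cDCs" and "eGFP-positive macrophages", which are exactly the populations she means to compare.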